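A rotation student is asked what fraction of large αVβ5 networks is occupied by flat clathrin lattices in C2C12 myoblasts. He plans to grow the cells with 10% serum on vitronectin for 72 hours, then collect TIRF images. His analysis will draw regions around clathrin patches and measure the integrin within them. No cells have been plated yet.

**Will his cultures contain what he wants to measure?**
They probably will not, because vitronectin produces large networks only after about ten days. Fibrillar collagen I does so in one to three. This contrast has not been quantified side by side, so he should score network-positive cells on both at 24, 48 and 72 hours.

**How does he make the better surface?**
He combines ice-cold collagen stock (3–4 mg/mL) with 10× DMEM and 10× bicarbonate–HEPES buffer in an 8:1:1 ratio, checking for pH 7.4. He centrifuges it cold at 9,000 g for 3 minutes and coats chilled glass very thinly. Five minutes on ice and 30 minutes at 37 °C in 5% CO₂ set the film, which must remain moist.

**How should he calculate the fraction?**
He first outlines connected, paxillin-negative regions containing αV and stonin1, then divides the clathrin-positive area within them by their whole area. Regions drawn around clathrin would give nearly complete coverage by definition, although clathrin occupies only a minority of the network.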